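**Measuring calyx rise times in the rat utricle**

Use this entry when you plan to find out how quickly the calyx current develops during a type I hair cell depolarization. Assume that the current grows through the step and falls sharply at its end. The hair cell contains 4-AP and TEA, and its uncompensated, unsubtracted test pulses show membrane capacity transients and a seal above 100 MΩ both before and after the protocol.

An unsealed hair cell pipette can evoke transmission-like calyx currents in young mouse crista, so the presynaptic electrode determines whether a pair is usable, whichever cation it contains.

1. Log the seal and transients. Both held throughout, with the seal over 100 MΩ, so this pipette is not open.
2. Skip the usual requirement for voltage-gated currents, because these blockers remove most of them.
3. Keep sweeps with sharp offsets, since intact responses end that way.
4. Average the sweeps to reduce noise, and report the 10–90% rise time as that of transmission.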